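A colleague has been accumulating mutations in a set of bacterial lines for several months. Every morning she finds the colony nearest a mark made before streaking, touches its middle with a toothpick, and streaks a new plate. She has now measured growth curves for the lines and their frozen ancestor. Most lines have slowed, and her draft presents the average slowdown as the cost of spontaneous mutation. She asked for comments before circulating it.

Cells in different parts of a colony face different pressures. The starved middle is thought to reward stress survival, and the expanding rim rapid growth. Her mark randomizes which colony is used, but her toothpick applies the same selection every morning. Her slowdown is therefore probably larger than mixed sampling would give. Moving to the rim would err in the opposite direction.

For future transfers she should keep the mark and, at a fixed colony age, lift the entire isolated colony, rim included. She should vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, then promptly streak a dilution that gives separate colonies. Occasional counts of viable cells per colony, N, will let her express the decline per generation, at about log₂N generations per transfer.

This cannot undo the earlier months. The draft should state that centers were picked and compare the lines' heat and ethanol survival with the ancestor's. Improved survival would be consistent with selection by position. The evidence is too limited to supply a numerical correction.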